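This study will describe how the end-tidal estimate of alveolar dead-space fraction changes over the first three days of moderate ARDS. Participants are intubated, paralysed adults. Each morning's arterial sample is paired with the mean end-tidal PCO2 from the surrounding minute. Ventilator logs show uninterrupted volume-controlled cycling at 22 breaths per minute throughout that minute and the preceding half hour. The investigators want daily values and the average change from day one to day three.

We will use the conventional calculation, in which the fraction equals (PaCO2 − PETCO2)/PaCO2.

A dilution model misleads when it is carried from tidal breathing to the exhalation after a long inspiratory hold. A 10-second hold with a 4-second expiration abolishes the average gap, so such a breath would yield a fraction near or below zero. The logs here show continuous ordinary cycling, and the gap during ordinary cycling is the quantity of interest. No adjustment or additional manoeuvre is needed.

We will inspect capnograms and flow traces, excluding pairs affected by leaks, breathing efforts or sampling faults. We will then compute one fraction per patient per morning and summarise each day's distribution. A mixed model with day as a categorical effect and a random intercept for patient will estimate the change from day one to day three, with a 95% confidence interval.

Tidal volume and PEEP will be reported alongside. The fraction will be interpreted as an index of gas exchange inefficiency at those settings, since shunt and uneven emptying also contribute to it.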